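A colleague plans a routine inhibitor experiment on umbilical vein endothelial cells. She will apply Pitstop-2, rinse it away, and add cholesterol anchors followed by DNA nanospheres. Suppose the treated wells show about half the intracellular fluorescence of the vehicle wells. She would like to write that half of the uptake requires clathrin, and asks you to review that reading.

Most people would equate the lost fluorescence with blocked entry. However, this pretreatment also lowers surface signal on these cells, despite the anchors and for unknown reasons, so her sentence could overstate the block.

She should stain surface particles separately, count nuclei, and compare each signal with vehicle per cell and per cell area. Lost or shrunken cells call for a gentler repeat. If healthy cells show less outside, the first thing to try is reducing particles on vehicle cells until surface signals match. She should claim impaired entry only for the shortfall left then.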